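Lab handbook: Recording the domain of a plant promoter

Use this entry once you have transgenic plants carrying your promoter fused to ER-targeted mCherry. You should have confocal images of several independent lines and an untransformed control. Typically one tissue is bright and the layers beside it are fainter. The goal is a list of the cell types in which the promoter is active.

1. Take thin sections through the faint cells' nuclei, with exposure set for them, because brightness alone cannot identify expression. The construct can also produce free mCherry that travels through plasmodesmata.
2. List cells showing a network and a ring around a dark nucleus as expressing, because ER protein generally stays where it was made.
3. List cells showing only nuclear and cytoplasmic signal as probable recipients, without excluding weak expression, because that protein is mobile.
4. Apply this test even when all lines agree, since they share the construct and can share its halo.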